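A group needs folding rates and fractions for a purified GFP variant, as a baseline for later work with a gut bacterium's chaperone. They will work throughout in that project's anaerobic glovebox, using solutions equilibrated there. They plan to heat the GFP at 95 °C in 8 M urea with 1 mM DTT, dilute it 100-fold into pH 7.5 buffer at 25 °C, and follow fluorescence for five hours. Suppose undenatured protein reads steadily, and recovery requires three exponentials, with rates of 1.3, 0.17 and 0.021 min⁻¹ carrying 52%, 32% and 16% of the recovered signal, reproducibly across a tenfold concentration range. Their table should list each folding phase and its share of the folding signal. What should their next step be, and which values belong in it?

The three rates correspond to half-times of about half a minute, four minutes and 33 minutes. The slowest invites suspicion, because it is on the timescale of GFP chromophore maturation. If it were maturation, it would have to come out of the table and the other shares would need rescaling.

But this protein starts out fluorescent, and the mature chromophore is a covalent structure that ordinarily survives unfolding. It goes dark because the surrounding barrel is lost. Much harsher reduction might convert it to a form needing reoxidation, but I wouldn't expect that from 1 mM DTT. More decisively, both reoxidation and the maturation of any immature protein need oxygen, and these solutions are equilibrated in an anaerobic glovebox. Such molecules should stay dark, lowering the yield without adding a rising phase. Slow folding limited by proline isomerisation is a more plausible source, although the rates alone don't establish that mechanism.

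Much longer heating could damage the protein, but that too should mainly reduce recovery. A smaller dilution could leave enough urea to slow folding, whereas theirs leaves only 80 mM, along with 10 µM DTT. Aggregation should become more prominent as protein concentration rises, so unchanged rates and shares over a tenfold range argue against it.

The recording length also looks right. One hour would leave the slow phase poorly defined, but five hours covers about nine of its half-times, well onto the plateau. The steady undenatured sample makes drift or bleaching an unlikely explanation, and the reproducible need for a third exponential argues against overfitting.

Their next step is to fill in the table with all three phases as fitted: 1.3 min⁻¹ at 52%, 0.17 min⁻¹ at 32% and 0.021 min⁻¹ at 16%. They should label the percentages as shares of recovered fluorescence under anaerobic conditions at pH 7.5 and 25 °C, so that nobody reads them as fractions of all the protein. I am confident that all three belong in the folding baseline, and I see no need for another experiment before the chaperone work.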